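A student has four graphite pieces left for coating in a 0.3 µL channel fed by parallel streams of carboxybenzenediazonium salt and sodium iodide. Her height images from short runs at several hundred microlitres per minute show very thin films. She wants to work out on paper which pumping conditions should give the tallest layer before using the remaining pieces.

Film height reflects the surface's exposure to aryl radicals, whose formation also releases iodine that traps them. Balancing production P against trapping, k[I₂][radical], gives [radical] ≈ P/(k[I₂]). Slowing the pumps helps mixing but accumulates iodine, so this ratio can peak and then fall, leaving just a monolayer.

She should therefore start with volume divided by total flow near 0.2 seconds, or 45 µL/min per inlet. That estimate rests on little evidence, so she should also try half and double that flow for equal times. The last piece gets the winning flow for an hour or two.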